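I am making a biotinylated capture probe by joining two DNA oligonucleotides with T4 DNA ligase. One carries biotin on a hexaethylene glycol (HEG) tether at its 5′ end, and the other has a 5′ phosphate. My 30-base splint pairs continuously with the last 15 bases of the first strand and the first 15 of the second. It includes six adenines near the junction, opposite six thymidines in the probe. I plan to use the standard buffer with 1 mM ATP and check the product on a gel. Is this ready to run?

Yes, you can run it as designed. Adenines in a splint cause trouble when they sit unpaired opposite a flexible tether that has to deliver a nucleotide to the junction. There they can stack into a spacer longer than the tether can reach. Your splint is paired continuously across both strands, including all six adenines, and the HEG merely holds biotin at the far end. You have an ordinary nicked duplex, so the usual procedure applies.

1. Confirm that the biotinylated strand has a free 3′ hydroxyl and that the second strand was supplied with its phosphate. The ligase needs both to seal the nick.
2. Mix the biotinylated strand at about 1 µM with a slight excess of the splint and phosphorylated strand in annealing buffer. The excess helps convert as much of the labelled material as possible.
3. Heat the mixture to 90°C for two minutes and cool it slowly to room temperature so that the strands anneal.
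4. Add the standard ligase buffer, with its 1 mM ATP, and the amount of enzyme that the supplier recommends. Set aside a matching tube without enzyme.
5. Incubate at room temperature for 30 to 60 minutes. A paired nick seals quickly, so this is normally ample.
6. Stop the reaction with EDTA and formamide loading buffer, heat the samples, and run them on a denaturing polyacrylamide gel beside the starting strands.
7. Look for a band of the combined length that appears only with enzyme, and estimate conversion from the loss of the biotinylated starting strand. Cut out and elute the product if you need it free of splint.

If conversion is poor, check the phosphate, the age of the ATP-containing buffer and the activity of the enzyme. There is no reason to shorten or replace the adenine run, since doing so would disrupt correct pairing.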